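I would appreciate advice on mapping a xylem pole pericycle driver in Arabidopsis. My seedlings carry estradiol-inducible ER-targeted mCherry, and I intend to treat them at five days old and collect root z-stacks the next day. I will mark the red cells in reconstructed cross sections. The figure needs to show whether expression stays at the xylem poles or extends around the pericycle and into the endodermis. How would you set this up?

Your question turns on cells directly beside an induced ER-mCherry source. With one such cassette, including in xylem pole pericycle, those neighbors show a weak nuclear and cytoplasmic halo that fades with distance. Marking every red cell could therefore widen your domain.

Put ER-targeted CFP under the same promoter and induce it alongside mCherry with 10 μM β-estradiol for 24 hours. CFP is detected only in the source cells, though it may differ from mCherry in sensitivity. Choose a line with clear CFP, since some induce only detectable mCherry. Image wild type at identical settings and discount matching signal, remembering that meristem autofluorescence could conceal faint CFP. Mark only cells with a clear ER network or perinuclear ring, including any in the endodermis.

The likely cause of the halo is free mCherry moving between cells, but that is untested. The free protein might come from an internal start codon, incomplete targeting, cleavage or escape from the ER, and removing that codon is not an established fix. None of these possibilities changes the plan, so draw your figure from the CFP.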